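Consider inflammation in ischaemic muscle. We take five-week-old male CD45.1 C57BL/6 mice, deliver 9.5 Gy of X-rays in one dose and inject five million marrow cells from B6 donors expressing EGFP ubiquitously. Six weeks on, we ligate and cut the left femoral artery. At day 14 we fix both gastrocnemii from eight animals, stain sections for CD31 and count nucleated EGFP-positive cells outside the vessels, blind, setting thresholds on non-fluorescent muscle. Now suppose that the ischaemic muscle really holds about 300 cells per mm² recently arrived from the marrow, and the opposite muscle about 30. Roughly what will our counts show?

Your count responds to EGFP in donor-derived cells, so surviving host marrow could supply recruits that you never see. To halve the count, though, it would have to supply half the incoming cells. Six weeks after 9.5 Gy and five million marrow cells, myeloid cells are usually around 90% donor or better. Host T cells survive more readily, but this infiltrate should be mostly macrophages. Any shortfall also affects both legs similarly, and CD45.1 staining of blood would measure it.

If nothing had been recruited, could you still see green cells? Damaged fibres and debris-laden macrophages autofluoresce, but requiring a nucleus and an above-threshold signal should exclude most of this, and CD31 lets you exclude circulating cells. Donor cells that replaced resident macrophages after irradiation will also count. They could raise the low baseline somewhat, but they would settle in both legs and could not create a difference of hundreds.

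You should see roughly 270–300 cells per mm² in the ischaemic muscle and around 30, perhaps a little more, on the opposite side. The difference should be close to the true tenfold one.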